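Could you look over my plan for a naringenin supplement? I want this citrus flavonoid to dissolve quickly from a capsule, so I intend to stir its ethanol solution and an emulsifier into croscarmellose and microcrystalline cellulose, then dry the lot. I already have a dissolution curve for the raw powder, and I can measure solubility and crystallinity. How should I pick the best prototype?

Pick on ten-minute dissolution, because high solubility and low crystallinity can accompany slow release. Start by kneading the solution into croscarmellose alone, about 2.5 parts per part of naringenin, and mix in the cellulose once it is dry. This can roughly double early release where extra emulsifier would not help, although the evidence comes only from ezetimibe. Drying with cellulose can accelerate release as well as delay it, and labs disagree. Test your prototype against both a dry blend and your all-in-one version, matching composition and granule sieve fraction.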